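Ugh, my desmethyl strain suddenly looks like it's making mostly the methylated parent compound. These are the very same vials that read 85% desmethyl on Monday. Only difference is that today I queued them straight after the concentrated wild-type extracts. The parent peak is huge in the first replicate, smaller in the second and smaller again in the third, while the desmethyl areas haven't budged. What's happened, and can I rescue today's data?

This is almost certainly autosampler carryover from the concentrated wild-type extracts. A parent peak that shrinks with each injection while desmethyl stays constant is the classic pattern, so your strain is fine and the vials probably are too.

The best rescue is to reinject today:

- Wash the needle, seat and loop with a strong solvent, such as equal parts water, acetonitrile, methanol and isopropanol, and flush the column at 95% organic for 10 to 20 column volumes.
- Run fresh blanks until the parent is below about 1% of its area in Monday's desmethyl samples.
- Reinject your three vials with blanks between them. They should return to about 85% desmethyl.

If the blanks stay dirty, run the gradient with the injector bypassed. A persistent peak points to the column, while a clean trace points to the injector, often the needle seat or rotor seal. If the blanks are clean but the parent stays high, the needle may have contaminated the vials, so use fresh aliquots of extract.

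Today's desmethyl areas are usable, but the parent areas and ratios aren't. Don't subtract a fitted decay, because three points can't reliably separate carryover from real parent. If you can't rerun, report Monday's result.

Next time, dilute the wild-type extracts 10 to 100 times and queue them last, followed by blanks.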